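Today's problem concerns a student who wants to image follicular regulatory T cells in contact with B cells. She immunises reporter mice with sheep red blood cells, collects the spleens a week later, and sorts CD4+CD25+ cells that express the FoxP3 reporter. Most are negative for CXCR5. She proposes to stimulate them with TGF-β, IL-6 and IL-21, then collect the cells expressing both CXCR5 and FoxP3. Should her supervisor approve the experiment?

How well FoxP3 withstands inflammatory cytokines depends on where the cell acquired it. When you induce it in a dish from naive mouse CD4 cells, it is fragile. IL-6 with IL-21 largely removes it, and neutralising IL-2 weakens it too. Those additions are also unnecessary for naive cells, because TGF-β induces CXCR5 as well as FoxP3. For that starting material, you would give TGF-β from activation, block IFN-γ and IL-4, leave IL-2 alone, and harvest after 3.5 days.

Now look at what our student sorted. Her cells became Tregs inside an animal, and she took them from immunised spleens. Tregs of this origin hold on to FoxP3 in TGF-β, IL-6 and IL-21, and they gain CXCR5. Her supervisor should say yes.

Let us go through the work. First, she checks the purity of the sort and records baseline CXCR5, so that she can distinguish new expression from what was already there. Second, she plates the cells in complete RPMI with anti-CD3 and anti-CD28 stimulation. Third, she adds the three cytokines together, using her laboratory's established doses or a short titration, and keeps a comparison well without IL-6 and IL-21. Fourth, she follows CXCR5 and viability over the next few days to choose a harvest time. Fifth, she sorts live cells positive for CXCR5 and the reporter, and confirms FoxP3 in a fixed aliquot, since a reporter can linger after the protein has gone.

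Finally, she characterises the product as she would any Tfr-like preparation. She looks for high Bcl6 and PD-1, low CD25, and expression of GITR and c-Maf. She also asks whether the cells suppress Tfh-driven switching of B cells to IgG1. With those ordinary checks complete, she can take her cells to the microscope.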